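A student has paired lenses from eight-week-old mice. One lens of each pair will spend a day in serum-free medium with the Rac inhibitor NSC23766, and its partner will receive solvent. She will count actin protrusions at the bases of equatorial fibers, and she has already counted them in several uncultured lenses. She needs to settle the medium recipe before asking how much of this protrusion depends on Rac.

Let P(F, D) be the protrusion count per tip in a given zone, at FGF2 concentration F and drug concentration D. The measured effect is:

Effect = P(F, 0) − P(F, D).

Counts cannot be negative, so the effect cannot exceed P(F, 0). But FGF itself suppresses Rac-dependent protrusions. Raising F therefore shrinks the largest detectable effect. This already matters at 5–25 ng/mL, and presumably matters more at the 100 ng/mL used to differentiate explants.

Setting F to zero also fails, because packing deforms and extra protrusions appear. She would be inhibiting a culture artifact.

The right F therefore satisfies P(F, 0) ≈ P(uncultured), both in the youngest, smooth hexagonal tips and in the older tips bearing lamellipodia. That gives about **1 ng/mL**, or 10 µL of 1 µg/mL stock per 10 mL, in both groups. The evidence is mostly qualitative, so she should check her batch at 0, 0.5, 1 and 5 ng/mL.

Finally, the subtraction reflects Rac only if D is below toxicity. She should start at 100 µM, because 200 µM makes fibers abnormal.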